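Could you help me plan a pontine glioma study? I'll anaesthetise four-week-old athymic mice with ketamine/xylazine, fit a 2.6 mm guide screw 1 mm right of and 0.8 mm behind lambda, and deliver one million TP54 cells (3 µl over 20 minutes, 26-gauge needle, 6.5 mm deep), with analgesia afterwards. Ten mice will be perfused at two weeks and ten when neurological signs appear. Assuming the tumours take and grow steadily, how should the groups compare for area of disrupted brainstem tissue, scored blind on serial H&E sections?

Let's start with what H&E shows us. We see displaced or destroyed architecture, dense cellularity, haemorrhage and necrosis. Tumour produces these, but so can a needle and an injection, so we should picture a mouse in which no cells survived.

The screw sits in the skull, well above the pons, so any injury beneath it falls outside our brainstem score. The 26-gauge needle is about 0.46 mm wide, and we deliver 3 µl at a gentle 0.15 µl per minute. By two weeks we would expect a narrow scar, some blood pigment and perhaps a small cavity, covering roughly a few tenths of a square millimetre to one square millimetre in the worst sections. A symptomatic tumour would plausibly cover several square millimetres across many sections. To create a false difference, the injury would have to keep expanding, whereas it should stabilise or contract. Both groups also have the same surgery. It could be a noticeable share of the early score, but it is unlikely to change the ranking. We would need vehicle-injected mice only to assign that small early area specifically to tumour.

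We should also ask whether signs really mean a later, larger tumour. A small lesion could obstruct cerebrospinal fluid flow or hit a critical nucleus, bringing an animal down early. That adds scatter, but it would erase the difference only if most mice became ill at around two weeks, which the recorded onset times will show.

With steady growth, we should expect a clearly larger disrupted area in the mice with neurological signs. At two weeks we will probably see a limited focus around the injection site, and at onset a much broader lesion replacing and distorting the pons, possibly extending into neighbouring structures. We can sum areas at a fixed section spacing and read the difference as tumour progression.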